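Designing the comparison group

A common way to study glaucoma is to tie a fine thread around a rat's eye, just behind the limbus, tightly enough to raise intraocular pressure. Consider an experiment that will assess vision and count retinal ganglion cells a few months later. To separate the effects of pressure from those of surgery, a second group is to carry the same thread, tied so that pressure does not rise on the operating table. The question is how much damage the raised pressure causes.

Normal pressure at surgery does not establish that a retained suture is inert. In young Long Evans rats with slipknotted nylon on both eyes, a snug tie that causes no immediate rise produces sustained hypertension in about half of eyes within three to five weeks. Affected eyes lose ganglion cells and acuity, so including them as controls understates the damage. Shams in other strains, or with other knots and materials, should be assumed to need monitoring too.

Very loose tying lowers the frequency of hypertension, but some eyes still develop it. The procedure therefore combines a slack suture with measurement throughout the experiment.

1. Familiarise the animals with rebound tonometry every other day for one week, and then record baseline pressure.

2. Under ketamine-xylazine, make 5–6 subconjunctival passes with 8-0 nylon, 1.5 mm behind the limbus, without penetrating the sclera.

3. Tie a slipknot with three simple throws, leaving visible spaces between the suture and the conjunctiva. Treat both eyes alike, and account for their pairing in the analysis.

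4. Measure pressure at two minutes and weekly thereafter, taking the weekly readings in awake rats between 10 am and noon. Use the mean of two measurements that lie within 2 mmHg, or otherwise the median of three.

5. Judge each sham eye by a criterion chosen in advance. Requiring at least 80% of readings below 20 mmHg is workable, although a mild elevation could pass.

Loose shams still lose some acuity, so their vision represents that of an operated eye and should be described that way. The comparison group for the final analysis should consist of eyes tied with visible gaps and measured every week to the endpoint, with all eyes that fail the pressure criterion excluded.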